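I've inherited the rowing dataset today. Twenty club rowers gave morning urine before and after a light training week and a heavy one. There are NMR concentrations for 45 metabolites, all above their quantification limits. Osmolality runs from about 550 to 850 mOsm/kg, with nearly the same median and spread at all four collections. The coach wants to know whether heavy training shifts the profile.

Numbers like these come from two things together: how much of a compound the kidneys excrete and how much water goes with it. I would normally divide by osmolality to remove the water's contribution.

When would that mislead me? It happens when one time point or treatment has much thinner urine, as with heavy drinking after a hard session. A background signal or a filled-in constant stays put while its denominator shrinks, and the ratio passes for a training response. Then I would need to establish which compounds stay measurable and follow dilution before dividing anything.

Here, though, osmolality has the same distribution at all four collections. No group gets a systematically smaller denominator, so division has no hydration difference to turn into an effect. Everything is quantifiable as well.

I'll go ahead as usual after routine spectral quality control. I'll divide µmol/L by mOsm/kg, take logs, and fit training load, time and their interaction with a random intercept for each rower. The interaction, corrected for multiple testing, answers the coach's question.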